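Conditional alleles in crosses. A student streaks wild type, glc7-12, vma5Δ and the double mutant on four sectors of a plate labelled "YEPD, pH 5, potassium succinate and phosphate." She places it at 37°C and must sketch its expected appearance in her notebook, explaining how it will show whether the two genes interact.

The pH 5 buffer is the decisive detail. This standard medium for V-ATPase mutants suppresses glc7-12 and rsp5-1, although both affect essential genes. She should therefore draw clear growth in the glc7-12 sector, where temperature alone would suggest none, and very poor growth in the double-mutant sector. An interaction shows as double-mutant fitness below the product of the single-mutant fitnesses, each relative to wild type. Because the evidence covers only two alleles, she should also streak unbuffered YEPD, where glc7-12 should grow at 25°C and fail at 37°C.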